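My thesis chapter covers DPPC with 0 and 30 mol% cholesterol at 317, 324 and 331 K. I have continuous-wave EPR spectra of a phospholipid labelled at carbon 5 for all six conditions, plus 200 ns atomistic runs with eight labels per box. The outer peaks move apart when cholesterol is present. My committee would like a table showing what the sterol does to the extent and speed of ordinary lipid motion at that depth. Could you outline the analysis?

Build the table with separate order and time columns for both probe and host. For simulated fluid DPPC, your starting expectation should be a large rise in host order with little change in its effective time, alongside a probe that becomes about twice as slow.

Assigning the label's slowdown to DPPC would therefore overstate the effect. Converting order into time with a constant-diffusion cone model would instead suggest faster relaxation, because it omits the slower diffusion that offsets tighter confinement.

1. Choose equivalent axes. In every frame, cross the nitroxide's two N–C bond vectors. For unlabelled DPPC, cross the two C–H vectors on carbon 5 of the sn-2 chain. Scale both to unit length. An individual C–H bond samples different motion and can appear to speed up.

2. Calculate C(t) = ⟨P2(u(0)·u(t))⟩ for each axis u, using P2(x) = (3x² − 1)/2 and averaging over molecules and starting times.

3. Fit all twelve curves to C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Tabulate S for order and wτ1 + (1 − w)τ2 for time. Lengthen any run whose curve has not reached its plateau.

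4. At each temperature, divide the time with cholesterol by the time without, once for the host and once for the probe. Expect the label to be several times slower than the host already, and the gap to widen with sterol. One conversion factor will not serve both compositions.

5. Predict EPR spectra from the trajectories and compare them with yours. Eight labels may be too few, so add probes through further runs until the line shape converges.

6. Compare host dynamics with NMR relaxation, since agreement with EPR tests only the probe.

That last check matters because the expectation rests on limited simulations and other groups' findings are mixed. Do not extend it to the gel phase, or to chain-end and cholestane labels, which may mainly gain order.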